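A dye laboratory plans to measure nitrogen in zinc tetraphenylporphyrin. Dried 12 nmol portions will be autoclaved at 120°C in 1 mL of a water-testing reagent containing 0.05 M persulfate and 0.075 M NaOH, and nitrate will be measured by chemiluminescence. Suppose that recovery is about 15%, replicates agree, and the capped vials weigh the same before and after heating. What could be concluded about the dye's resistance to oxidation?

Leakage is the obvious worry with autoclaved vials, but the unchanged weights show that no appreciable digest has escaped.

More important is that a single borrowed mixture is being used to judge a molecule's stability. A reaction that destroys the conditions it needs may stop early, and do so very reproducibly, even when its substrate is perfectly digestible.

In this mixture, persulfate breakdown demands about 0.1 M hydroxide, more than the 0.075 M available, so the digest can turn acidic. Nitrogen would be underestimated, and the laboratory might wrongly declare the dye too stable for persulfate. The result would show only that this recipe recovers little of it.

A related pigment, dried vanadyl octaethylporphine, gives nearly 100% of its nitrogen as nitrate in strongly alkaline persulfate without ultraviolet treatment. Too little base is the probable, though unproven, reason for its poor yields in other recipes. Whether the zinc dye behaves likewise must be tested.

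Repeat with 0.05 M persulfate in 0.5 M NaOH for 55 minutes at 120°C, and compare blank-corrected nitrate with the theoretical 48 nmol. Include splits irradiated for six hours in dichloromethane before drying, and use that pretreatment unless the unirradiated splits match them.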